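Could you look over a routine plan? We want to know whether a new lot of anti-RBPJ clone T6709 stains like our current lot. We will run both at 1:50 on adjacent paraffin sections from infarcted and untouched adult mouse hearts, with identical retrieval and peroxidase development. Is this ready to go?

I paused at your using a single clone across different physiological states. A reagent that sees only one form of a protein undercounts it wherever other forms prevail. T6709 seems to report Notch-activated RBPJ, so your untouched hearts may look nearly empty while containing the protein. Experience varies between labs, and anyone measuring RBPJ presence or loss should check this against a total-RBPJ antibody such as D10A4.

That error, though, requires reading the stain as the amount of RBPJ. You are asking only whether two lots of the same clone agree. Any preference for one form belongs to both, and the infarcted hearts should supply plenty of signal to compare.

Run it as written, and accept the new lot if pattern, intensity and background match within each pair.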